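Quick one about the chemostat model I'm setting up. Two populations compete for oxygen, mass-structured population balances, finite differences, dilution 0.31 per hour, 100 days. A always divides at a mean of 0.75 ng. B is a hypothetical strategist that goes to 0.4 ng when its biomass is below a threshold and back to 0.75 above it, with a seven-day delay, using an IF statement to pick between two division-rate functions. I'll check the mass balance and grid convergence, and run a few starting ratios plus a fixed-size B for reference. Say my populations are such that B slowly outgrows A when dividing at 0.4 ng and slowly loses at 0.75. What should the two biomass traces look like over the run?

You should see sustained, slow oscillations in opposite phase, with B repeatedly overshooting and undershooting its threshold and A mirroring it. Total biomass should stay nearly constant after the initial transient, because the oxygen supply sets it. This assumes the threshold lies within the range B can reach.

When B is below the threshold and dividing small, it gains on A. After crossing, it keeps gaining for seven more days before switching to 0.75 ng. It then declines, crosses back, and keeps falling for another seven days. Neither setting matches A's growth, so B has nowhere to settle. The traces should look like slightly curved triangular waves, with each turn about a week after a crossing.

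If B's rates of gain and loss are g and l, the period is roughly 7 × (2 + g/l + l/g) days. That is 28 days for equal rates and longer otherwise, so expect at most about three full cycles. Starting ratios mainly change the lead-in and phase, and a distant start could use up much of the run. The fixed-size B should simply drift up at 0.4 ng or down at 0.75 ng.

The abrupt IF switch could cause numerical chatter if it acted instantly, but the delay keeps switches at least about a week apart. The residence time is only 3.2 hours, so the size distributions readjust quickly by comparison and just soften the corners.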